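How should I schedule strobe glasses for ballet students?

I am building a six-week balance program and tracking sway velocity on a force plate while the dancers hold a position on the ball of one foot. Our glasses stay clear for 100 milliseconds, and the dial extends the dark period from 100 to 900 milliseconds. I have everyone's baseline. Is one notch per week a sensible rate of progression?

Best answer: Turning that dial may not make the exercise harder. Calculate dark / (clear + dark) and 1 / (clear + dark), using seconds. Your range runs from 50% occlusion at 5 Hz to 90% at 1 Hz, so flicker slows as more vision disappears.

In ordinary single-leg standing on firm ground, healthy adults' sway levels off by roughly half occlusion. Dancers on a raised heel may differ. Try several notches in counterbalanced order, alongside eyes open and eyes closed, treat them as categories, and build the progression from measured sway.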